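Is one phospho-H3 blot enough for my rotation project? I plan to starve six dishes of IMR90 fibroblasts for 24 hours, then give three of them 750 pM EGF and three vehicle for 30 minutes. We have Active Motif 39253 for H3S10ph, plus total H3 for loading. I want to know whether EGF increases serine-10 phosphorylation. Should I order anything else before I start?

Order an H3K9me2S10ph antibody, such as Millipore 05-1354. Under your conditions, the detectable increase in serine-10 phosphorylation is on tails that are also dimethylated at lysine 9. That modification blocks 39253, so your blot can stay flat while phosphorylation climbs. A positive control or phosphatase treatment won't warn you, since neither shows that an antibody sees every phosphorylated form.

Keep 39253 as well, because the new antibody doesn't recognize S10ph alone. Confirm the specificity of each on nitrocellulose spotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides. Also make sure cell cycle profiles match between treatments, as mitotic cells can dominate the signal.

Labs get different results here, and some do see growth factor–induced H3S10ph in fibroblasts, so test your own cultures by probing all six lysates with both antibodies. Divide each band by total H3, then by the vehicle mean for that antibody. If the increase appears only with 05-1354, report that EGF raises the dual mark and that your conventional probe misses it.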